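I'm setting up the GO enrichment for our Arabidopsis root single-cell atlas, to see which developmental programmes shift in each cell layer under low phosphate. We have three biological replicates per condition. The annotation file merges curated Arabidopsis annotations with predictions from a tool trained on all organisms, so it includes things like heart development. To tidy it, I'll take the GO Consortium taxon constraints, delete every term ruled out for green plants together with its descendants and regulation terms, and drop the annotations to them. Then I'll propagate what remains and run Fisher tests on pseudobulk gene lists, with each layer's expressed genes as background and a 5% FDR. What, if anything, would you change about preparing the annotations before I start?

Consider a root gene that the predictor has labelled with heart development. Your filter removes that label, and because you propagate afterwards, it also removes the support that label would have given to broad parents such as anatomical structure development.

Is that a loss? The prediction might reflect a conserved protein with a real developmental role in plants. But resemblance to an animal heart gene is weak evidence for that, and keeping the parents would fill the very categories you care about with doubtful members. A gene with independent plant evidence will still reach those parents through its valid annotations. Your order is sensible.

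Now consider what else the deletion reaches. Deleting downward is safe only if every constraint and every link was written with plants in mind. Can we count on that? The constraints and the gene annotations are curated separately, and words such as epidermis and vasculature belong to both animals and plants. A parent could be ruled out in its animal sense while plant curators use its children or its regulation terms. The risk falls on the very tissues your atlas compares.

Whether such conflicts actually exist cannot be worked out from your description. The finding, from limited testing so far, is that they do, with epidermal cell fate specification having sat beneath an excluded parent. Listing the curated Arabidopsis annotations that your filter would remove will show the extent in your release. A deleted term is never tested, so the enrichment results would give no warning.

I would replace the blanket deletion. Keep every term with experimental support in plants, together with its ancestors, and apply the constraints only to what remains. Read through the conflicts by hand, retaining those that describe real plant processes, then propagate and test as planned. I am confident that this is safer, though I cannot say how many terms it will rescue.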